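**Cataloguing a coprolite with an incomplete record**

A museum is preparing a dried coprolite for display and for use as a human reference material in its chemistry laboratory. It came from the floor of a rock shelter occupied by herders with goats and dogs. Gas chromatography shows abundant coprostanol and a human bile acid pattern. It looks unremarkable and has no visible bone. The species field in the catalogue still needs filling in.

**Problem:** Entering "human" would overstate the chemistry. Specimens with this profile can contain mostly dog DNA, and a mislabelled reference would mislead every later comparison. Dogs eating human faeces or food might explain such conflicts, but their cause and frequency are unknown.

**Remedy:** Test the host DNA despite the ordinary appearance.

1. Bead beat about 0.25 g of interior material for 15 minutes, then digest overnight with proteinase K at 35°C.
2. Centrifuge in binding buffer at 4°C for 6–24 hours until clear, and purify on silica.
3. Shotgun sequence 2–4 million reads. Deduplicate those of at least 24 bases and assign them by lowest common ancestor against a broad database covering humans, dogs and livestock.
4. Record both host counts and dog/(dog + human). No threshold is validated, so compare with blanks, shelter sediment and securely identified specimens.
5. Look for short fragments and terminal C-to-T damage, and consider contamination or dog meat in the meal.

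**Catalogue entry:** Enter "human" if authenticated DNA agrees. If dog dominates, enter "possibly canine" and record the conflict. Without usable DNA, enter "human-like lipid profile, producer unconfirmed".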